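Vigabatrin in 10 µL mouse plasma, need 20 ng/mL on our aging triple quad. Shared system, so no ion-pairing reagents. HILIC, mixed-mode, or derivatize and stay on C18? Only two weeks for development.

I'd derivatize and stay on C18. You have only 200 pg per sample at your limit, and an old quad often struggles with background at low mass. A tag improves retention and response using ordinary formic acid mobile phases.

My pick is AQC (the AccQ-Tag reagent), starting like this:

- Precipitate 10 µL of plasma with 50 µL of acetonitrile containing deuterated vigabatrin. Order that today, since it corrects for both reaction yield and suppression.

- Dry the supernatant, redissolve in 80 µL of borate buffer at pH 8.8, and add 20 µL of AQC at about 3 mg/mL in dry acetonitrile. Mix immediately and heat for ten minutes at 55 °C.

- Inject 5 µL onto a 2.1 mm C18 column at 0.3 mL/min, running about 2 to 40% acetonitrile with 0.1% formic acid over six minutes, then wash. Divert the early borate to waste.

- Monitor m/z 300 to 171 and calibrate in plasma from 10 to 5,000 ng/mL. Every tagged amine gives that fragment, so check six blank plasma lots for interference.

HILIC is better if your quad proves sensitive enough, because preparation is just precipitation. If you have a column, spend the first morning injecting 10 pg underivatized, monitoring 130 to 71 with ammonium formate and acetonitrile. I'd want signal to noise of around 30 to leave room for matrix. If it's weak, scan a strong standard through the column for the acetonitrile adduct at 171, which may take most of the signal on an unheated probe. Try less nebulizer gas, slower flow and more declustering. If the adduct still dominates, it may be the better quantifier, so test 171 to 71 in plasma extract at your limit before giving up, using the internal standard's adduct too and fixed source settings.

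Mixed-mode chromatography is reasonable if you already own a familiar column, but it takes more optimizing and leaves the low-mass problem. Mixed-mode cation exchange SPE is more useful here, as a cleanup if suppression limits you. If AQC lacks sensitivity, try dansyl chloride, whose derivative elutes in more organic solvent and tends to spray well.

Commit to a route by day three, leaving week two for accuracy, precision, carryover and stability. Include a dilution QC, because early samples after typical mouse doses can be far above that curve.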